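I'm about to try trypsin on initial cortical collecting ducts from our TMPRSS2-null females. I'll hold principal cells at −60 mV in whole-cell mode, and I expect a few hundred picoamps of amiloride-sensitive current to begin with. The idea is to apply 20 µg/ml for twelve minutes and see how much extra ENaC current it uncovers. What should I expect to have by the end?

By twelve minutes, expect to be past the largest response. The current should rise clearly, usually peak at 3–5 minutes, and then ebb, possibly through channel degradation or feedback from sodium entry. An endpoint reading will understate activation. Expect untreated cells from this segment to gain current slowly too, so some of any increase would have occurred anyway.

Use your first few long recordings, with and without trypsin, to confirm the peak time and drift. Add 2 µg/ml soybean trypsin inhibitor to every bath solution lacking trypsin as a safeguard. Alternate 4 µM amiloride with washout throughout, so that you can follow the sensitive current.

For each cell, divide that current three minutes after the switch by its value one minute before. Do likewise for mock exchanges in the same segment and genotype, and subtract their average ratio from each treated ratio, assuming equal added drift. Plotted together, clear activation will be much steeper than the mock rise.

Make +3 minutes your endpoint, shifting it for all cells only if the peak falls outside 3–5 minutes.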